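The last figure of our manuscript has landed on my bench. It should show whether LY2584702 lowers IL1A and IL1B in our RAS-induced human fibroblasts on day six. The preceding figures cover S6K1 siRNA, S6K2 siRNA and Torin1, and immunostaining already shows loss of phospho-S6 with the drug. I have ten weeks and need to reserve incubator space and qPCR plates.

Size this figure for a drop of roughly 20%, far below what the earlier figures suggest. I am choosing that number for lack of drug-specific measurements, and a flat result is possible. The staining cannot justify more optimism, since this compound suppresses phospho-S6 with only slight cytokine reductions, while either single knockdown reduces cytokines and mostly preserves phospho-S6. Only one fibroblast model supports that expectation, so I will pilot first.

My target is δ = −log2(0.8), or 0.32 cycles. Independent inductions, each split between vehicle and 2 µM drug, will give me the standard deviation s of paired ΔCt differences. Then 9.5(s/δ)² + 3 gives the pairs needed for 80% power at two-sided α = 0.025 per gene. If s is 0.35, I need fifteen. Should time run short, I will use a confidence interval to try to exclude a large effect.

Double knockdown and 25 nM Torin1 will run alongside, with fresh drugs every other day. I will recheck phospho-S6 and confirm that LY2584702 preserves phospho-4EBP1 and arrest. A modest response would not overturn our knockdown figures.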